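Dear colleague,

A yeast geneticist naturally supposes that warming mutant and normal cells alike makes a fair test of a heat-sensitive protein. Yet an hour at 37°C can itself inhibit the stress granules that appear on starvation, possibly by inducing chaperones. With the normal cells already impaired, a real defect in the mutant goes unseen.

A pharmacologist puts equal faith in PIR3.5, the inactive relative of the inhibitor IPA-3. For reasons still unknown, it outkills the inhibitor in some leukaemia lines, though it is mild in others. Both researchers are measuring from a starting point that their own control has shifted. That brings me to your proposal.

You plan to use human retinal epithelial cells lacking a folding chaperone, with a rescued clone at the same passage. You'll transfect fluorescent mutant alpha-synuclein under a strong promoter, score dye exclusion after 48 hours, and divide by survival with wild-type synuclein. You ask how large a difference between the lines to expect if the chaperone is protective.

Your comparator is a heavy dose of protein, and whatever injury it causes will be divided away. Like the warming, it reaches both sides of the comparison. Like PIR3.5, it may injure one line and spare another. I would therefore not be surprised by a small difference or none, even with a strongly protective chaperone. The knockout's numerator and denominator could sink together.

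Fibroblasts with poor protein quality control can die from constructs meant as harmless controls. Whether your retinal cells do, and how badly, needs measuring. Add reagent-only and tag-only wells for both lines, and express every construct, wild-type synuclein included, relative to its own line's reagent-only viability. If my suspicion is right, wild-type synuclein should fall below one in the knockout and recover in the rescue. In that event, measure protection on the reagent-only scale, and reserve your original ratio for asking what the mutation adds.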